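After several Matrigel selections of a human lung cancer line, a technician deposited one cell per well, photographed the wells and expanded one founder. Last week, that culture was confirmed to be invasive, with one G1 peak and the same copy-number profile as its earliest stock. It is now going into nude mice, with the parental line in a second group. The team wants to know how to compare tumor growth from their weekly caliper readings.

The culture descends from a single cell and has just been verified. A model of tumor volume shows why this matters.

Suppose a fraction f of injected cells is of the selected type and grows at rate s, while parental-like cells grow at rate p. During exponential growth,

V(t) = V₀[f exp(st) + (1 − f) exp(pt)].

The selected share of the tumor is therefore

f / [f + (1 − f) exp((p − s)t)].

In an uncloned pool, f can be well below one. If p exceeds s, this share approaches zero while the tumor keeps growing, so such pools need a marker measured in both inoculum and lesions.

Here, cloning left no parental-like cells to carry over, and f equals one. The share stays at one, and the model reduces to ln V(t) = ln V₀ + st.

The team can proceed normally. They should estimate volume as length × width² / 2, fit log volume against time for each mouse, and compare slopes between groups. The result describes this clone, and generalizing to invasive cells would require additional independent clones.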